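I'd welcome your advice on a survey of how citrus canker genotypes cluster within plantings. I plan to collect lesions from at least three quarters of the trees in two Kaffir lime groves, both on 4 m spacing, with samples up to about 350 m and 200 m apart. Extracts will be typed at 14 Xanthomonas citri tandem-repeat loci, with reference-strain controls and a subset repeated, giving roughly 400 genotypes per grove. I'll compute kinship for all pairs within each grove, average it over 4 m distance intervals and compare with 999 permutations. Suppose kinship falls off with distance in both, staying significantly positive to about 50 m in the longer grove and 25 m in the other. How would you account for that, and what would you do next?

The likeliest explanation is mostly short-range dispersal with clonal multiplication, producing patches of related bacteria tens of metres across. Splash and wind-driven rain usually carry X. citri to the same or nearby trees, and pruning can do likewise.

Could the 4 m intervals have created the pattern? They match your tree spacing and are much narrower than either range, and 400 genotypes give roughly 80,000 pairs per grove, so the short-distance classes should be well filled. Other sensible widths might move the last significant class by a bin or two, but the decline would remain.

Treat 50 m and 25 m as descriptions of clustering rather than dispersal limits. Kinship is measured relative to each grove's sample, so a longer grove can give a longer positive range.

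Next, I would compare slopes of kinship against log distance over a shared range, then map clusters of related haplotypes against rows, prevailing winds and planting history. Resampling after a rainy season would show whether those clusters expand into neighbouring trees.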